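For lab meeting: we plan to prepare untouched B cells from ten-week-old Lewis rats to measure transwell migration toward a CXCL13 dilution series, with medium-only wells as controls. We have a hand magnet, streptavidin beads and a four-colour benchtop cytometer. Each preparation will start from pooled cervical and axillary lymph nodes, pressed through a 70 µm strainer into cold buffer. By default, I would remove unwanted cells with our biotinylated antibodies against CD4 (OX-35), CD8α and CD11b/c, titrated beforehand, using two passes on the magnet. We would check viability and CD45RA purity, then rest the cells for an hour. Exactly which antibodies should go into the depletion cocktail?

We need the cocktail to bind nearly everything in these nodes except B cells, so we start with what is there. Lymph nodes from young adult rats contain mostly T and B cells, with small NK and myeloid populations. They contain few red cells or blood cell precursors, so we do not need the erythroid antibody used in spleen kits, and pressing through a strainer releases little stroma.

Next we ask whether CD4 and CD8α can stand in for a pan-T antibody. Together they cover almost all peripheral αβ T cells, including the CD4 follicular helpers that would be our most troublesome contaminants because they also respond to CXCL13. In a mouse we would worry about NK and γδ T cells escaping, but in the rat most of both express CD8α. The double-negative remainder should be too small to justify adding CD3 or CD161. CD11b/c covers macrophages, granulocytes and most conventional dendritic cells, while rat plasmacytoid dendritic cells carry CD4.

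Could we lose the cells we want? Conventional rat B cells lack CD4 and CD8α. Some B-1-like cells may carry CD11b, but they are scarce in peripheral nodes, where the follicular cells we want dominate. The heavy T cell load could overwhelm a single separation, but we already have titrated antibodies and two magnet passes.

That leaves the readout. CD45RA is a suitable rat B cell marker with the usual B-restricted clone, OX-33, so the planned purity check will expose any substantial carryover. The hour's rest lets the cells recover from cold handling, and the medium-only wells measure background migration.

We see little risk of contamination large enough to distort the CXCL13 response. We go ahead with exactly the three biotinylated antibodies planned: CD4 (OX-35), CD8α and CD11b/c.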